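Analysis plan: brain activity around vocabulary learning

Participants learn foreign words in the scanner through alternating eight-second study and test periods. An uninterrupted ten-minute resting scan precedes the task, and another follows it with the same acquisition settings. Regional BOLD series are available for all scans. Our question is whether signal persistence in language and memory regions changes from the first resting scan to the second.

We will apply standard detrended fluctuation analysis. Segment-matched references are needed when brief task periods are spliced together, since splicing tends to raise the task exponent. Our comparison uses only two continuous resting scans, so both will be analysed intact. Each regional series will be demeaned, cumulatively summed and quadratically detrended in windows of size s. We will estimate H as the log-log slope of root-mean-square residual against s, over a straight range common to both scans. Paired tests will assess change in each region, with correction for multiple comparisons.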